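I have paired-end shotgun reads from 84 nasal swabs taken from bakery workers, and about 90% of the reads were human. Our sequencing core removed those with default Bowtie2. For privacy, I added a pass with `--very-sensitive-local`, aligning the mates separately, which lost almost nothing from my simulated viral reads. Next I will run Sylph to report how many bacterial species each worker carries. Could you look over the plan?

That extra pass could cut your species counts by about two-thirds, even after the core's cleaning. Viral simulations cannot show whether scarce bacteria stay detectable, so measure the effect on your swabs.

Filter the same input against T2T-CHM13 twice, once with default end-to-end settings and once with yours, keeping pairs only when both mates survive. Run Sylph identically and calculate 1 − (sensitive count / default count) for each worker. Report both counts. Neither is established as correct, because stricter filtering may discard real bacterial reads or eliminate false calls supported by human reads.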